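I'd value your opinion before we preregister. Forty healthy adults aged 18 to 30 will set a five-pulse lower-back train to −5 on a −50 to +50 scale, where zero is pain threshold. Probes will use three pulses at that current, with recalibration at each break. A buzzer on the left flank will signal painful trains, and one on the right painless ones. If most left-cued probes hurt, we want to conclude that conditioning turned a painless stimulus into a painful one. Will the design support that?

Trains self-set just below threshold are called painful on about three quarters of such probes across both cues, even with three pulses and recalibration. A left-cued majority therefore won't support your claim. Measure conditioning as each person's left-minus-right difference, using identical probes.

First pilot those probes, delivered by computer among the conditioning trials, aiming for about 50% painful across cues. If the rate is too high, try two pulses or a −10 target. Neither is guaranteed, so pilot again, and preregister the version that stays near half.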